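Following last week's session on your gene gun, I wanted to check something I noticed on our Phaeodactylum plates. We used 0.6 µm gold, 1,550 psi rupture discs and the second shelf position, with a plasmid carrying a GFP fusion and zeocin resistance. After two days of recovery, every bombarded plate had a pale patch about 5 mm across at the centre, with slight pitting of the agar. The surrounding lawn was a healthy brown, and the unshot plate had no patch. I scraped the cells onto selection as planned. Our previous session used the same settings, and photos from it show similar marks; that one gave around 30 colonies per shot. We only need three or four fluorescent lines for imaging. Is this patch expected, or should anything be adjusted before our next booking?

Yes, that patch is expected, and I would keep your settings. The centre of the plate takes the strongest helium blast and the densest gold, which kills or displaces cells and pits the agar. Most transformants come from the surviving cells around it. A 5 mm patch is small, and your previous yield of about 30 colonies per shot should comfortably give you the lines you need.

For this batch and the next:

- Allow two to four weeks for colonies, keeping the plates out of strong light because zeocin is light sensitive. Unshot cells on selection should give none.
- Restreak about 24 colonies on fresh zeocin, since resistant clones do not always carry an intact, expressed fusion.
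- Screen beside wild type with a GFP bandpass filter, around 500 to 550 nm, to exclude chlorophyll fluorescence. Use young cultures, as stressed cells can autofluoresce green.
- Keep five or six independent lines with moderate signal and consistent localisation, because very bright ones can mislocalise the protein.

I would only move the plate one shelf further away if the cleared area became much larger or the agar started splashing out, and yields fell with it. If this batch gives you your lines, you may not need the next booking.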